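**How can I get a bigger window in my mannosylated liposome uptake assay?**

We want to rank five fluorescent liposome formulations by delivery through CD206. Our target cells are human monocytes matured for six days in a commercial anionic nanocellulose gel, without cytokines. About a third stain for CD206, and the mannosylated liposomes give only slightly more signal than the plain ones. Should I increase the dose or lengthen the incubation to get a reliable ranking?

**Best answer**

Improve the target cells before changing either. With so many cells lacking the receptor, more liposomes or more time may mainly add nonspecific uptake.

Look up your gel's surface group. Products sold as anionic are typically carboxylated, and moving to phosphorylated nanofibrils can roughly double the CD206-positive share. Negative charge alone does not secure this response, so a sulfated gel would not help.

Take sterile phosphorylated gel at 0.5%, and add 10× PBS at one volume to 19 of gel. Add concentrated monocytes at one volume to 20 of the salted gel, so that it is hardly thinned. Overlay with medium, feed on day three and stain on day six. This approach has been established with only one such material and few donors, so confirm induction against each donor's unstimulated and M-CSF/IL-4 cultures.

Then rank the formulations by the uptake that a competitor such as mannan removes, keeping plain liposomes as a control. Staining alone does not prove receptor-mediated entry. Also expect these cells to lack CD163 and release more IL-1β than cells on plastic, which matters if you need conventional M2a macrophages.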